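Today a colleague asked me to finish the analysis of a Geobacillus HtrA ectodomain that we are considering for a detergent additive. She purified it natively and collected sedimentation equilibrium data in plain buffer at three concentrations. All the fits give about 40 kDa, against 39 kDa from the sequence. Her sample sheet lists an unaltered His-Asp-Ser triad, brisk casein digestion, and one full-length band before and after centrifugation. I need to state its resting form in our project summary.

The arithmetic is easy, since 40 divided by 39 is about one. Equilibrium sedimentation gives mass independently of shape, so I need no allowance for a floppy PDZ domain.

Does this sample represent the enzyme we care about? I would hesitate if she had disabled it with a serine-to-alanine change. Such variants can form complexes that the resting enzyme does not, and even after refolding I would want wild-type measurements. But her triad is unaltered and the protein cuts casein, so that concern does not apply. The gel after the run also tells me that she was weighing whole chains throughout.

I will do the ordinary review, checking the residuals, the buffer density and the partial specific volume. The mass does not climb with concentration, so I have no reason to add an association model, and trimeric relatives are no reason to force one.

Provided the fits are sound, I will write that the soluble ectodomain is monomeric without substrate, giving her pH, temperature and concentrations. No new construct is needed.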